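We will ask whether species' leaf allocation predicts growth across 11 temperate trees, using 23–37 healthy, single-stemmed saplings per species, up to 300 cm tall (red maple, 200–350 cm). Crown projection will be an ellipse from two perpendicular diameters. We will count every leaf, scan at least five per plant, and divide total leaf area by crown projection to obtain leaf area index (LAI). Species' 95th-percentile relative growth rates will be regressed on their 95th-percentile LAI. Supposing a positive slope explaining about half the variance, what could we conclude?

My first thought is that LAI may change as saplings grow, so I could be comparing sizes as much as species. But ten species share a height ceiling, and red maple's is only about 17% higher. Even if LAI rose in proportion to height, that would shift its upper value by roughly that much, although its 200 cm floor could add some bias. To explain the slope, size would have to differ systematically across several species. Larger saplings also usually have lower relative growth, so if they accumulate more leaf layers, size would weaken a positive relationship.

I also wonder about noise. If leaf areas vary by roughly 30%, five scans give about 13% error per plant, and each 95th percentile rests on the top two or three saplings. That inflates the extremes somewhat, but similarly across species, and mostly blurs a slope. Self-shading makes extra leaf layers progressively less useful, which would also flatten it.

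I would conclude that species attaining higher sapling LAI tend to attain faster relative growth. With 11 species, half the variance means a correlation near 0.7 and p around 0.015, with a rough 95% interval of 0.2 to 0.9. That supports LAI as a predictor of growth potential at these sizes, without establishing that extra leaf area causes the faster growth.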